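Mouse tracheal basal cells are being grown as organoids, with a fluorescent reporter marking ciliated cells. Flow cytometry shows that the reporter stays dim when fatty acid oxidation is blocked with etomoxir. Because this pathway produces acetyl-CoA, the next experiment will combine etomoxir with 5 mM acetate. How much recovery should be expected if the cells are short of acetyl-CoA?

Let mean log reporter signal be V for vehicle, I for etomoxir, S for acetate alone, and B for both. Etomoxir costs V − I, so the fraction rescued is (B − I)/(V − I).

A perfect bypass removes etomoxir's effect but leaves acetate's own. B therefore approaches S, giving a ceiling of about (S − I)/(V − I). Even pH-adjusted acetate or citrate at 5 mM can block airway differentiation, possibly through feedback on fatty acid oxidation. As S falls toward I, the ceiling reaches zero, however much acetyl-CoA arrives.

It follows that S must be examined before metabolites. Run all four conditions in three independent cultures, matching pH and sodium. If the ceiling is near zero, call the rescue uninformative and titrate down.

A cytosolic shortage also predicts that inhibiting SLC25A1 or ATP citrate lyase will reproduce the defect, so test each separately. This can reduce ciliation, but labs' results are mixed and the supplement evidence is thin. Check both effects in your organoids. Before accepting a null, confirm depletion through histone acetylation and try knockdown or BMS-303141.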